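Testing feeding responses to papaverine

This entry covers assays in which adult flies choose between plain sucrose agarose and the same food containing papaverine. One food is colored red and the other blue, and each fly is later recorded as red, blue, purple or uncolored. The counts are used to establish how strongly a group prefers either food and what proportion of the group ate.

1. Add sulforhodamine B at 0.5 mg/mL to the papaverine food and indigo carmine at 0.25 mg/mL to the plain food. Do this on every test plate, and do not swap the dyes. Indigo carmine loses visibility over time in papaverine food, so the reverse pairing can make papaverine feeders look empty and mixed feeders look red. This inflates avoidance and lowers apparent participation. Averaging over a swap leaves half the error.

2. Alternate the food positions, so that a favored side is not mistaken for a favored food.

3. Run separate plates of red sucrose against blue sucrose. A fixed assignment cannot cancel dye preference, so it must be measured.

4. Before swapping dyes with any unfamiliar compound, prepare each dye in food with and without the highest dose. Compare the colors when fresh and after the full storage and feeding period, because fresh food will not reveal a gradual loss. Keep any dye that fades out of that compound's food. If both stay visible, swap as usual.

5. Feed each dyed food alone and dissect the guts to confirm that a meal can be detected. Read the result alongside step 4, since small meals also leave faint guts.

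6. Calculate preference as (red − blue)/(red + blue + purple). Negative values indicate avoidance. Because this describes feeders only, also report colored flies divided by all flies, and require at least 50% per plate.

7. When using old records, take both quantities only from plates with papaverine in red, or repeat the assay. Relabeling uncolored flies cannot recover the mixed feeders that were scored red.

The dye rule rests on a qualitative observation in two-hour assays with 0.75% agarose and up to a few millimolar papaverine. No correction factor is available, and steps 4 and 5 are precautions.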